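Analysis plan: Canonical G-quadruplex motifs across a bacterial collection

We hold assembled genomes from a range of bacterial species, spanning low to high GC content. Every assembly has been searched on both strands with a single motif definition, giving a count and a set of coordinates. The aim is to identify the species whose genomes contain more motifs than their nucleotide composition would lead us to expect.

High motif counts often arise from unevenly distributed guanine. Chance matches climb steeply with G content, so G-rich patches a kilobase or more long can supply many of a low-GC genome's motifs. Randomizing whole contigs removes those patches and understates the expectation.

We will therefore build two dinucleotide-preserving nulls of 1,000 replicates each. One will shuffle entire contigs. The other, which decides all enrichment calls, will shuffle consecutive 1-kb windows and reassemble them in order before scanning. Many calls from the first, perhaps most, may fail the second.

For both, we will report raw counts, log2((observed + 0.5)/(null mean + 0.5)) and p = (1 + replicates equaling or exceeding the observed count)/1,001. The best window size is unsettled, so we will also try 200 bp, recognizing that a motif's own guanines can then mask real signal.

To detect patches, we will exclude motifs and measure runs of three or more guanines in 200-bp flanking bins out to 1 kb. Densities above the genome average indicate an inadequate whole-contig null. Surviving excesses will be rechecked with repeated motifs counted once, and will not be taken as proof of selection or folding.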